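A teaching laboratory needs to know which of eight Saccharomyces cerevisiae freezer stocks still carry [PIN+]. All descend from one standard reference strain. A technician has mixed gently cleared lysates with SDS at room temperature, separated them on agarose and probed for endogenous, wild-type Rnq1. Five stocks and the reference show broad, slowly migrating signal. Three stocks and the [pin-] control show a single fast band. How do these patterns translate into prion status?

Start with what a molecule must do to appear in a smear. It must remain in a polymer after SDS treatment, and that polymer must enter the gel. Soluble protein and liquid condensates fail the first condition and run as monomer. Amyloid polymers that meet both conditions spread out because their lengths vary.

It follows that a missing smear argues against amyloid only if the amyloid would have migrated. With an uncharacterized prion domain, that is uncertain, since some assemblies enter agarose only after boiling. Some also resist complete dissolution by heat. Such a domain calls for paired unheated and boiled aliquots, with a smear in either taken as evidence.

Here the protein is wild-type Rnq1 from a standard [PIN+] lineage. Its polymers are already known to enter the gel unheated and dissolve when boiled, and the reference lane confirms that they migrated in this run. The ordinary reading therefore holds without extra lanes. Record the five smearing stocks as [PIN+] and the three with monomer alone as [pin-].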